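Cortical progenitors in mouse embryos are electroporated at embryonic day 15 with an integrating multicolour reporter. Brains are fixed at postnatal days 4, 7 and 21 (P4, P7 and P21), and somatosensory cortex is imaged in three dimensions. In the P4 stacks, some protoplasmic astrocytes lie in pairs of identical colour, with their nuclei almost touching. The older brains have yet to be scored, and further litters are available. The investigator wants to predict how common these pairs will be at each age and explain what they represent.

Predict that roughly one labelled astrocyte in five will belong to such a doublet at all three ages. Division has almost ended by P21, so it is natural to expect the pairs to disappear. Their abundance, however, reflects both formation and separation, and these slow together. Sisters born early move apart, while those born later move less and some apparently stay together. A forecast based on proliferation alone will be several times too low at P21.

Test the prediction by measuring arrangement, movement and division separately.

1. Assign sisters using colour combinations with a frequency below 2% and distances below 600 µm. Adjust that distance to the spread of your rarest labels.
2. Score a doublet when sisters are closer in three dimensions than the mean nuclear diameter, about 6 µm. For each mouse, calculate 100 × cells in doublets / labelled astrocytes scored. The P21 value reveals the persistent fraction.
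3. Give EdU either 24 or 48 hours before fixation at both P4 and P7, and measure distances between EdU-positive sisters. The longer delay should give wider spacing, showing movement. Spacing should be much narrower at P7, averaging under one astrocyte territory diameter, showing that movement slows.
4. Stain for Ki67. Expect some negative doublets even in the first week, although a negative stain cannot date their division.
5. Plot cortical depth for doublets and EdU-positive pairs. Recent division would make the distributions match. Expect instead doublets at all depths and EdU-positive pairs mostly in the upper layers.

Use EdU or Ki67 for statements about proliferation, and doublets to describe where cells sit. The evidence for a flat curve is limited, and stalling is inferred from fixed tissue. Modest age differences are possible, and the percentage depends on the distance cutoff, so repeat these checks for other regions, older mice or injured tissue.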